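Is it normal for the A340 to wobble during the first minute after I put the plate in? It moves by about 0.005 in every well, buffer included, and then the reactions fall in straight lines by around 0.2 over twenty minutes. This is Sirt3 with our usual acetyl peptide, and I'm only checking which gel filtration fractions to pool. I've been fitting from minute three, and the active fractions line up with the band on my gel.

Yes, that's normal. A wobble of 0.005 that also appears in buffer wells is just the plate settling, usually as the temperature and meniscus equilibrate. Your signal is about forty times larger, linear and matches the gel, so keep fitting from minute three and go ahead and pool.

- Take the fractions across the main activity peak that look clean on the gel, leaving out any near the void volume or with obvious contaminants.
- Keep weaker shoulder fractions separately if you might need more protein.
- Measure the pool's concentration and activity, then flash freeze single-use aliquots with about 10% glycerol and store them at −80 °C. That rate gives you a useful reference for thawed aliquots and future preps.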